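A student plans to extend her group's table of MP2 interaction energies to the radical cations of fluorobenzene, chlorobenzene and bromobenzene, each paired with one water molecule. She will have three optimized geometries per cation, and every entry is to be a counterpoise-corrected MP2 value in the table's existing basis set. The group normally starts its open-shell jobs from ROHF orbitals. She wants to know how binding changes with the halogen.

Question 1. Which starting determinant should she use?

She should use restricted open-shell Hartree–Fock (ROHF), as her group normally does. For halobenzene radical cations bound to water, MP2 is more accurate with ROHF than with unrestricted Hartree–Fock (UHF). Every entry in her table is an MP2 energy, so that settles the choice.

Question 2. When would a restricted reference energy be the poorer default for these complexes, and does that affect her?

It would be poorer in HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. There, only the dispersion step requires a restricted determinant, and taking the reference energy from UHF lowers the average error for these complexes by a few tenths of a kcal/mol relative to ROHF at tight settings. An HFLD user would start from UHF, inspect ⟨S²⟩ and compare references against CCSD(T) on a representative complex. Why UHF does better in HFLD is unknown.

None of this changes her job. The two methods favor different references for the same molecules, so a preference in one cannot be carried into the other. She also shouldn't attach an ROHF-based MP2 correlation energy to a UHF energy, because that correction is defined relative to its own reference.

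Question 3. How should she produce the entries?

She first converges ROHF for each doublet complex, confirms that it is the intended electronic state, and runs the group's usual restricted open-shell MP2.

She then repeats the calculation for the cation at its geometry in the complex, with ghost basis functions on the water. Next she runs closed-shell MP2 on the water, with ghost functions on the cation. The basis and frozen-core settings stay the same in all three jobs.

Finally, she subtracts the total energies:

ΔE = E_MP2(complex) − E_MP2(cation) − E_MP2(water)

She repeats this for all nine geometries, compares the values across the halogens, and enters them as ROHF-based MP2 results.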